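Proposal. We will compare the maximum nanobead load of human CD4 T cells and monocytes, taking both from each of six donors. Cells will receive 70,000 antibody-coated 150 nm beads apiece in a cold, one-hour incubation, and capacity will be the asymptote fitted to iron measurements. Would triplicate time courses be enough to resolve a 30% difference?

Review. Donor variation is the familiar objection, but your paired design deals with it. My concern is that each asymptote comes from a single charge of reagent. Such a limit can be set by a scarce reactive fraction of the reagent, and replicates will reproduce that bias faithfully.

If, as seems plausible, only some beads bind well, both capacities will come out low, and their difference could reflect the two bead preparations more than the cells.

First-incubation plateaus in these cells can be half of capacity or less, even when nearly all the beads are free. Before fixing replicate numbers, pilot one to five rounds of 30 minutes at 4°C, spinning at 300 × g for 10 minutes and replacing the supernatant with fresh beads between rounds. Include antigen-negative cells. Budget for three rounds, but use however many it takes for loading to stop increasing in each cell type, and calculate your replicates from the scatter at that endpoint.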